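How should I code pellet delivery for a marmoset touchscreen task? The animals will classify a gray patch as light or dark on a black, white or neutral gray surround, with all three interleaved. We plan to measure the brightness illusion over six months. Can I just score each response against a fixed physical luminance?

Scoring by luminance is the standard choice, but it penalizes an animal for reporting the illusion. Simulated learners with a criterion for each context compensate until their measured bias is gone. Paying ambiguous trials randomly, always or never still shrinks it. Monkeys' measured illusions can fade too, and my money is on criterion learning over a change in vision.

Start by plotting each surround's bias relative to gray from the first session, adjusting for stimulus settings. If it falls, my first try would be to refit this jointly after every trial, with moderately wide, informative priors:

Pr(light) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S).

Here x is luminance relative to your category border, Φ is the cumulative normal and D is a shared decision bias. Each surround gets lapse rates λ1 and λ2, noise S and perceptual bias P, fixed at zero for gray. Pay for "light" above P's posterior mean and "dark" below it, omitting D. This preserves a constant bias in simulation, but cannot retrieve one already masked.

Run both rules on fresh, matched, counterbalanced surrounds for about 30 sessions, and switch if only the fitted boundary holds the bias.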